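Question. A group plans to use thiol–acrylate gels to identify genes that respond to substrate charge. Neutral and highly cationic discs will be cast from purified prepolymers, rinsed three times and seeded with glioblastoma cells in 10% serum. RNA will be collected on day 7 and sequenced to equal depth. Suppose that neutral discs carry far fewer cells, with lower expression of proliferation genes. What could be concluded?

Model answer. The design treats each newly cured sample as though it contained only the intended network. It may also contain remnants of its making. Identical handling cancels their influence only if they affect both groups equally. Where one group is protected, the other's injury gets read as a response to the missing property.

In this system the protected group is the highly cationic one. Briefly rinsed neutral gels suppress colonization, probably because free polymer or solvent interferes with attachment. Their RNA could therefore reflect exposure to residues, as well as sparse culture. The group could report a difference between the gels as prepared, but couldn't conclude that positive charge switches on proliferation or is needed for it.

Purifying the prepolymers is insufficient, and purifying the cured gels can abolish a density difference of over tenfold. Its effect on expression remains to be tested. The group should dialyze discs of both formulations for several days in a large volume of water, replaced daily, extending the time until neutral counts plateau. After an hour in 70% ethanol, PBS washes and equilibration in medium, these should be seeded alongside rinse-only and ethanol-only discs. Stiffness needs rechecking, since ester crosslinks can hydrolyze. Only expression differences that persist between dialyzed neutral and dialyzed cationic gels are good candidates for a response to charge.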